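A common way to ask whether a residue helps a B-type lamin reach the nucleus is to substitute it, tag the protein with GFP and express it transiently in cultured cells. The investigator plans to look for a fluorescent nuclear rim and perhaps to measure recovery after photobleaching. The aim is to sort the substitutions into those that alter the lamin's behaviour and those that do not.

A rim does not establish normal localization. In human cells, a fly lamin with a phosphomimetic beside its localization signal is mainly nuclear while its farnesylation motif (CaaX) is intact. Disable the motif and the mutant becomes predominantly cytoplasmic, although wild type still reaches the nucleus. Photobleaching can also reassure falsely, since the intact mutant reportedly has normal mobility in fly cells.

Build wild type and every mutant with and without working CaaX, and express them in one cell line. Score about 200 cells per construct at 24 and 48 h. Note rim signal, and classify each cell as nuclear or cytoplasmic if at least 75% of its signal lies there, or otherwise as mixed. In bleaching experiments, compare only like compartments.

Because disabling CaaX itself weakens rim targeting, judge each mutant against its matching wild type at similar expression. If the gap appears only without CaaX, or grows much larger, report CaaX-dependent masking and keep both backgrounds. Otherwise proceed with the intact protein, reserving "no detected effect" for mutants that match wild type in both.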